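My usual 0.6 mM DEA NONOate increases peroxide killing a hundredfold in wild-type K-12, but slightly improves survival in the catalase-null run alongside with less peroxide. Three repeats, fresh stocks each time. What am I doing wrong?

Probably just using too much donor for the null. I'd consider these causes in order.

1. Low NO doses already block respiration, promoting iron reduction and Fenton damage. Higher doses add killing mainly by inhibiting catalase, but NO also protects, possibly by binding iron, so without catalase protection can win. Try 0, 0.06, 0.15 and 0.6 mM donor with roughly bacteriostatic peroxide, about 0.5 mM. Expect enhancement at the lower donor doses, though the window may shift with your medium. To check catalase's contribution, measure residual peroxide. If NO slows clearance in wild type, repeat at about a million cells per mL, where clearance is negligible and the enhancement should shrink.

2. You also changed the peroxide dose, and even the reduced dose may be strongly lethal to the null, which favors protection. Run both strains through the same series, say 0.1, 0.3, 1 and 3 mM peroxide, with no, low and high donor, plating at 5, 15, 30 and 45 minutes.

3. The null may be already stressed or respiring slowly, leaving NO less to block. Harvest both strains at an OD600 near 0.2 with equal aeration. If the reversal survives matched exposure and growth, complement with katG before attributing it to catalase.

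Include NO alone and fully decomposed donor, and keep pH and addition order fixed, since the donor's half-life is only about two minutes at 37 °C and pH 7.4. Dilute samples into catalase before plating, because carried-over peroxide can keep killing the null.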